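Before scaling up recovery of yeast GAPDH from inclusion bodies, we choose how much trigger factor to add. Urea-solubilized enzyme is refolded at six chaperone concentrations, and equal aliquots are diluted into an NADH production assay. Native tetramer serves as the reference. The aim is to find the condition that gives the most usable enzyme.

1. Record until well after each trace stops steepening, which may take over ten minutes. Bound subunits can be nearly folded, but chaperone rebinding postpones their assembly.
2. Fit each trace's steepest sustained linear segment. More chaperone means a longer lag, so initial rates increasingly understate recovery.
3. Subtract the blank slope, divide by the corresponding blank-corrected slope for equal native enzyme, and multiply by 100 to obtain yield.
4. Verify that more enzyme at the same chaperone ratio shortens the lag, because this behavior needs confirming for each new system.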